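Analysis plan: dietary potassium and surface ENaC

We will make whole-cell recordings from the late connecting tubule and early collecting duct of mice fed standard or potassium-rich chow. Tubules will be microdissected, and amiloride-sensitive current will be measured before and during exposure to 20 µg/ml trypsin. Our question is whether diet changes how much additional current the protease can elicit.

Amiloride will be removed and reapplied in two-minute cycles throughout, each yielding an amiloride-sensitive current, ΔI. With trypsin starting at zero, we will compute R = ΔI(+3 min)/ΔI(−1 min). The outcome will be each treated cell's R minus the mean R of separate, identically timed mock-exchange cells from the same diet group.

We will not wait for a plateau, because the response usually peaks within 3–5 minutes and then falls, so late readings understate it. The subtraction is needed because current in this segment also climbs without trypsin, inflating uncorrected ratios.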